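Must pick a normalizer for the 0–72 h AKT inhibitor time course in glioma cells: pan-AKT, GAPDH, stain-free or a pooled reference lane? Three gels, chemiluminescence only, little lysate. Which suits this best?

Use stain-free total protein. It takes no extra lysate or stripping, and it holds up better over 72 hours than any single protein. GAPDH can shift because AKT regulates glycolysis, and it saturates easily. Pan-AKT is a poor loading control because prolonged treatment with an ATP-competitive inhibitor can lower AKT itself.

Activate the gel, image the membrane after transfer and before blocking, and divide each band by its background-subtracted whole-lane signal. Around 10–15 µg per lane is a sensible start. Use low-fluorescence PVDF if possible. If your imager can't read stain-free, photograph a Ponceau stain instead.

The pooled lane does a different job, correcting for differences between gels. If each gel can hold one complete replicate of the time course, normalize to that gel's control and skip the pool. If time points must be split across gels, pool a few microliters from every sample, run the same amount on each gel, and express the normalized signals relative to it.

Add pan-AKT if you want to report the phosphorylated fraction of AKT, probing phospho first and then stripping. Plot each against stain-free as well, since halving total AKT doubles the ratio with no rise in pAKT. Include time-matched vehicle controls, since confluence and spent medium alter signaling by 72 hours. With an ATP-competitive inhibitor, pAKT often rises despite good inhibition, so cut the membrane and read pPRAS40 or pS6 too.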